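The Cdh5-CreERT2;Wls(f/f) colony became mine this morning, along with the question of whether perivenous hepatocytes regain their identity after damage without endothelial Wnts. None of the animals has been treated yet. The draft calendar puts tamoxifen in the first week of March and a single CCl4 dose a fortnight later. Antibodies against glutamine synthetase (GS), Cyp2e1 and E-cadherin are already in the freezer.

The order on that calendar has to change. Two weeks without endothelial Wls can leave a liver visibly unharmed by CCl4, and an unharmed liver tells me nothing about recovery. Finding leftover Cyp2e1 would not reassure me, because Wls mutants can be protected while still staining. Few mice underpin that observation, and other zonation mutants retain some or all of their susceptibility, so I need direct injury measurements, including an early pilot bleed.

I am moving CCl4 to day 0, with three daily tamoxifen doses to follow. Cre-only animals get the same schedule. Both genotypes also need groups without CCl4 to show what deletion does by itself.

My checkpoint is a similar ALT/AST rise in both genotypes on day 2, with histology and perivenous F4/80-positive infiltrates agreeing on days 3–5. Only then will I interpret the stains from days 5, 7 and 15. Controls should be nearly restored within a week, whereas I expect mutants to keep scant GS and narrow Cyp2e1. E-cadherin spreads briefly during normal repair, so I will count only its persistence as a defect.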